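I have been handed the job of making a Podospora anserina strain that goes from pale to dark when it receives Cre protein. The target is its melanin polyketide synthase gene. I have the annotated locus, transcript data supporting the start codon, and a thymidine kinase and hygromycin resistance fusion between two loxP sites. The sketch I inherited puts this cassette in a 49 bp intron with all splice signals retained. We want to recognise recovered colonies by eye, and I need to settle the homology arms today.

I need to design for what remains after Cre. The cassette could abolish colour from the intron or from upstream, but excision leaves at least 34 bp behind. In this tiny intron, that could make pigment late and faint despite the retained splice signals, and I would overlook real excisants.

So my arms will meet about 7 bp before the start codon, deleting nothing. A scar there can be almost harmless. I will keep the loxP sites in direct repeat, trim cloning remnants, and write out the final allele to rule out an added start codon.

Once I have a pure, pale, correctly targeted transformant, I will treat protoplasts with Cre and select on fluorodeoxyuridine, including a control without Cre. Two flanking primers and one cassette primer will distinguish excised, disrupted and leftover wild-type nuclei.

This preference rests on little evidence, and other labs have had mixed outcomes. I will therefore grow several confirmed excisants beside both wild type and parent from equal inocula, and let colour onset and intensity determine my scoring day and threshold.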